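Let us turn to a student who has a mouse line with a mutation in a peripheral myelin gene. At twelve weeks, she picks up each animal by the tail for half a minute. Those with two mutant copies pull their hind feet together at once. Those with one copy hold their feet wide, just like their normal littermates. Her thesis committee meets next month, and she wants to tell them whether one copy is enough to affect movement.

She cannot tell them yet, because she stopped watching too soon. Severe disease shows within seconds. Mild disease can leave the legs wide for a couple of minutes, after which they creep inward, while a typical wild type is still spread at minute six. She may need to look about ten times later than she did.

So, with ethical clearance, she records one uninterrupted six-minute hang for each carrier and wild type. She uses a fixed support, films the belly side, and ends the trial for distress. Her homozygotes can be spared this.

Then, blind to genotype and with preset landmarks, she measures the angle between the hindlimbs from minute one to two and from minute four to five. Why an angle? A yes-or-no score can miss partial closure. Each mouse contributes one mean per window, and the later mean is her main test of genotype.

Remember that those windows derive from just one model at one age. She should plot her own time course, and confirm any difference by rotarod and nerve conduction before she calls it neuropathy.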